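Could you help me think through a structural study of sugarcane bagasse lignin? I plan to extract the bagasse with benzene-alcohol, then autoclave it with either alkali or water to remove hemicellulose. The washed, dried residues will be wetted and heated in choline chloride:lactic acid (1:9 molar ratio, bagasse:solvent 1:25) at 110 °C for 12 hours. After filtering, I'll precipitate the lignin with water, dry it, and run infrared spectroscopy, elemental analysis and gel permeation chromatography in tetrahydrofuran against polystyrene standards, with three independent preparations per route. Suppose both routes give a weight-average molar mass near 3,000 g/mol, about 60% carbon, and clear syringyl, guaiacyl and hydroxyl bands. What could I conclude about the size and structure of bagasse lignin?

You could conclude that both routes yield a syringyl- and guaiacyl-containing lignin with an apparent molar mass near 3,000 g/mol. You could not take that as the size or structure of the lignin in bagasse, because the extraction changes both.

Lignin's most abundant linkage, the β-O-4 aryl ether, is cleaved by hot acid, and that cleavage is a large part of how choline chloride:lactic acid frees lignin from the wall. Twelve hours at 110 °C in such an acid-rich mixture should break a substantial share of these bonds, shortening chains and creating new phenolic hydroxyls. Reactive intermediates also condense to form new carbon-carbon bonds, and lactic acid can esterify side-chain hydroxyls. The alkaline pretreatment additionally strips p-coumarate and ferulate esters and dissolves some lignin before you reach the main extraction. Finally, precipitation with water loses the smallest fragments, so you measure a selected fraction of an altered polymer.

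Agreement between the routes doesn't rule this out, since they share the harsh step, and triplicates only show that it is reproducible. Aromatic rings and their methoxyl groups largely survive, so you would see those infrared bands and roughly 60% carbon even after extensive cleavage. The molar mass is also relative to polystyrene and covers only what dissolves in tetrahydrofuran.

To get closer to the native polymer, prepare milled wood lignin or enzymatic lignin from the same extractive-free bagasse, accepting that milling causes some damage too. Compare it with your products by HSQC NMR for linkages and unit ratios, and by chromatography after identical acetylation. Thioacidolysis of the starting bagasse would give an independent measure of units joined by intact ethers. As it stands, your study characterises the lignin these processes produce, and should be reported that way.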